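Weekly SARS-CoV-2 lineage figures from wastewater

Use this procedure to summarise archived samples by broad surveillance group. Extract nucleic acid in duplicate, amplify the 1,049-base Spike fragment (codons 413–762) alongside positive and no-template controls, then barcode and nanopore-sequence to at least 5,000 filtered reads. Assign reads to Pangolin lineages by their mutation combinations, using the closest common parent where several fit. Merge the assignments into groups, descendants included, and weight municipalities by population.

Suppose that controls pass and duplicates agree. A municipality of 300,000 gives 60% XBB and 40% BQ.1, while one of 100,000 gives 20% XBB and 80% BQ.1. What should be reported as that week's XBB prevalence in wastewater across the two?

The main thing to check is whether one Spike fragment can separate these groups, since it misses distinguishing mutations elsewhere in the genome. That limits the naming of fine sublineages, but codons 413–762 cover several differences between XBB and BQ.1. XBB carries V445P, G446S, F486S or F486P, and F490S, whereas BQ.1 carries K444T, L452R and F486V. A full-length read spans all these sites, so nanopore errors would have to coincide at several positions to turn one into the other.

To shift the result by even five percentage points, a net one in twenty reads would have to land in the wrong group, which is implausible with signatures this distinct. Reads that cannot be resolved among XBB descendants fall back to their common parent and still count as XBB, so the lost detail has little effect on your totals.

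The municipalities carry population weights of 0.75 and 0.25, giving (0.75 × 60%) + (0.25 × 20%) = 50%. Report that week's population-weighted XBB prevalence in wastewater as 50%, descendants included, with BQ.1 making up the other 50%.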